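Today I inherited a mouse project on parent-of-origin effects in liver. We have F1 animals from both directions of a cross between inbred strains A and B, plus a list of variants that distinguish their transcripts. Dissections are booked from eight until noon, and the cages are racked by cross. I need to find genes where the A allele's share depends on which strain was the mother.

I could work along the rack, trusting each allele to control for the other. But liver expression is rhythmic, and if A peaks before B, their ratio drifts through the morning. Finishing one cross first would confound that drift with parentage, and I would need new animals.

So I will alternate crosses, write down dissection order, and fit precision-weighted log2(A/B) against cross, dissector and a curve of order per dissector, at most cubic. I don't know how large the drift is here, so I will count order-responsive genes alongside cross-responsive ones.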